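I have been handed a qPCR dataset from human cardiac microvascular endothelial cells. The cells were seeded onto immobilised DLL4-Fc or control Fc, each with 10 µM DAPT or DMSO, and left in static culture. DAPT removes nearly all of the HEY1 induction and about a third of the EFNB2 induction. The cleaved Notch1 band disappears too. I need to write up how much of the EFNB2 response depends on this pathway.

Can I take a one-third loss at face value? I would hesitate if the stimulus were Yoda1. In that case, Notch cleavage follows cation entry through Piezo1, and DAPT can weaken the calcium signal by roughly 30%. Any calcium-dependent gene might then fall, so I would need calcium recordings and corroboration with the ADAM10 inhibitor GI254023X.

These cells, however, were plated on DLL4. The ligand engages Notch directly, and there is no Yoda1-evoked calcium entry for DAPT to weaken. The ordinary inhibitor comparison applies.

Within each experiment, I will normalise all four groups to control Fc with DMSO. Induction is expression on DLL4 minus expression on the matching Fc control, and the fraction lost is 1 − (induction with DAPT / induction with DMSO). I will give its uncertainty across independent experiments.

The blot and HEY1 show that the drug worked. I will write that about a third of EFNB2 induction is sensitive to γ-secretase inhibition, consistent with partial dependence on Notch cleavage.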